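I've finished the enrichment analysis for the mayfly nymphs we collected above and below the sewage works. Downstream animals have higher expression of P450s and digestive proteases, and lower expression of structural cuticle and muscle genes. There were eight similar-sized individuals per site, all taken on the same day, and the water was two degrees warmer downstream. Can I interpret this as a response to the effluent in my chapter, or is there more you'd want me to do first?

You can write it up as a difference between sites that is consistent with effluent exposure, but you can't yet attribute it to the effluent. With one site on each side, your eight nymphs replicate the site, and temperature, food and chemistry all change together.

The P450s fit chemical exposure, though they also respond to diet and moulting. The proteases could reflect richer food downstream. Lower cuticle and muscle expression makes me think first of moult stage, and two degrees could shift development even in nymphs of similar size.

Before writing, I'd check wing pads on any photographs or spare specimens, look at ecdysone-responsive genes such as E75 and HR3, and plot individuals to see whether a few moulting animals drive the result. Confirm from COI reads that they're all one species, and see whether the P450s belong to detoxification-associated families or hormone synthesis. Ask the operator or regulator for water chemistry too, bearing in mind that the discharge may itself cause the warming.

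That is enough for a chapter with the limitation stated. For a causal claim, I'd expose stage-matched upstream nymphs to diluted effluent and upstream water in replicate tanks, at the same temperature and on the same food, then test a handful of these genes by qPCR.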